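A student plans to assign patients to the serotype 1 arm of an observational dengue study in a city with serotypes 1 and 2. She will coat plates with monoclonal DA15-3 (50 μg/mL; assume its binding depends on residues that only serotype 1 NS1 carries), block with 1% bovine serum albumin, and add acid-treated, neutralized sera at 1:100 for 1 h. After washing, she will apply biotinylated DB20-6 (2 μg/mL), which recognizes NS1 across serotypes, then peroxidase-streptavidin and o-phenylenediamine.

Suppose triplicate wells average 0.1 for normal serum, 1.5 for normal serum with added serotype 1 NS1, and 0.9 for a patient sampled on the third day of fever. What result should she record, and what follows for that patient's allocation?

The first thing to consider is whether DB20-6, which recognizes NS1 across serotypes, could make a serotype 2 infection look positive. It can only label antigen that survives the wash, and capture depends on residues unique to serotype 1. Serotype 2 NS1 would have to stick nonspecifically to a blocked plate well enough to give 0.8 above background, more than half the positive control's net signal of 1.4. That is implausible at this dilution. One specific antibody is enough to make the sandwich specific.

You might also wonder about saturation. As a rough estimate, day-three serum contains tens of nanograms to tens of micrograms of NS1 per milliliter, so a 100 μL well at 1:100 receives from hundredths of a nanogram to tens of nanograms. The well holds perhaps a few hundred nanograms of capture antibody and receives about 200 ng of detector. Even if the active capture sites filled, excess antigen would be washed away before detection, so the signal would plateau without changing the serotype call.

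Finally, heterophilic antibodies or rheumatoid factor in this patient could bridge the two monoclonals, which the normal serum control would not reveal. However, it would take unusually strong interference to reach 0.9 at 1:100. Nothing you describe suggests that, whereas abundant NS1 is expected on the third day of dengue fever.

She should record the specimen as positive for dengue serotype 1 NS1, at nine times the normal serum reading, and allocate the patient to the serotype 1 arm. Reading below the spiked control does not weaken that call, because the control's value depends on how much NS1 was added. The assay does not test for simultaneous serotype 2 infection, but that uncommon possibility is no reason to withhold the allocation.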